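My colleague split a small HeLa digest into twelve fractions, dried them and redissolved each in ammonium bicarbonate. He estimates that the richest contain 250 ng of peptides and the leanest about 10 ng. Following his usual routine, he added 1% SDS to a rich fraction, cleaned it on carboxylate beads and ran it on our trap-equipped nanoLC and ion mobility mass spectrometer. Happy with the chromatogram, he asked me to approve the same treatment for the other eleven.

The less peptide a sample contains, the less SDS it can tolerate going into SP2 bead clean-up. Even 5% is manageable at 250 ng, so his rich fraction offers no assurance about the lean ones. At 10 ng, only around 0.1% clears adequately. With 1%, he should expect broad peaks and about a quarter of the usual identifications.

Simply omitting the detergent leaves peptides free to stick to surfaces. I recommended replacing it with 0.01–0.1% mixed-length polyethylene glycol (PEG), which on a trap system can lift identifications above those of unprocessed digest.

He should blend equal parts of PEG 200, 400, 600, 3000, 4000 and 8000 at 2% total in water. For 0.1%, each 14.25 µL fraction receives 0.75 µL of this blend, followed by 6 µL of washed carboxylate beads (50 µg/µL, half hydrophilic and half hydrophobic). That bead amount suits every fraction.

Next he should pipette in 399 µL of acetonitrile, mix, wait 5 minutes and remove the supernatant after 2 minutes on the magnet. The beads need two washes, each by resuspension in 500 µL of acetonitrile, and two elutions, each in 54 µL of 2% acetonitrile. After centrifuging the combined eluates for 10 minutes at 20,000 × g, he should concentrate and acidify the supernatant, with 0.001% PEG 20,000 present in the final vial.

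My approval depends on a pilot, since the evidence is narrow and comes from plant material. Triplicates of spare digest at 0, 0.01 and 0.1% PEG, judged against clean digest that skips the beads, will show the smallest fully effective dose. Peak widths and log2 intensity ratios plotted along the gradient will expose broadening or hydrophobic losses. He must also keep the trap and tell the instrument manager, because traces of PEG survive and their cumulative effect is unknown.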